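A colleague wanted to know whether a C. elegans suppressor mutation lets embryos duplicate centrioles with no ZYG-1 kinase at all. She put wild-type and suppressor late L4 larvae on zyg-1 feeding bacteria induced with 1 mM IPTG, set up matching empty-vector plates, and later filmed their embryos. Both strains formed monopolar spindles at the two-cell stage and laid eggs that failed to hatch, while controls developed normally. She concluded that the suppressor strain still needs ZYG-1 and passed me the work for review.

The words "no ZYG-1 at all" settle how this experiment should be run. She is testing whether an essential protein has become dispensable, which calls for removing as much of it as possible. Full induction was the right choice.

Equal lethality in two strains deserves suspicion when the question is whether one copes worse with a shortage of an essential product. Severe depletion can overwhelm both and conceal a real difference in tolerance, and the remedy is to lower IPTG until wild type is only modestly affected. In a bypass test, however, leftover protein is the main source of error. Embryos that survived a gentle treatment might simply be using the kinase that remained.

I recommended that she keep her conditions and finish in the ordinary way.

1. Confirm the identity of the feeding clone by sequencing its insert.
2. Grow the HT115 bacteria overnight with ampicillin and tetracycline, subculture with ampicillin alone, and induce with 1 mM IPTG for a fixed period of 2–4 hours. Treat the empty vector identically.
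3. Feed both strains from late L4 at the same temperature, and collect embryos after the same interval, allowing time for maternal protein to run down.
4. Score spindle poles at the two-cell stage without knowing the genotype. Calculate viability as hatched eggs divided by eggs laid.
5. Verify by qRT-PCR that the transcript falls comparably in both strains, and repeat with independently grown bacteria.

Her interpretation is sound. A strain that had no need for ZYG-1 would keep building bipolar spindles after its removal, and hers shows the characteristic duplication failure. The write-up should say that the suppressor does not bypass the requirement for the kinase. Whether it gets by on less kinase is a separate question that her conclusion does not depend on.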